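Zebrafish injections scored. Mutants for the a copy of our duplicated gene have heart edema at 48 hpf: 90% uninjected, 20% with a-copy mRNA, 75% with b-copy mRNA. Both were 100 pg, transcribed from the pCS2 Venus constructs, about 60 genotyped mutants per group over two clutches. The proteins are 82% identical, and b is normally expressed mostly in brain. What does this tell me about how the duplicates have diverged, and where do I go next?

The b mRNA rescues poorly at this dose, but that only suggests protein divergence if both proteins were made equally and Venus isn't limiting b. Their expression patterns could still be the main difference.

- Compare Venus first, by imaging and anti-GFP western at about 6 and 24 hpf. If b is low, check the clone and remake the capped mRNA.
- Titrate both from 25 to 400 pg across three clutches, scoring blind, with Venus-only controls and siblings for toxicity. Your 75% versus 90% hints at weak activity.
- Include untagged versions, even if tagged b rescues a b mutant. Venus may be harmless, but it could leave b enough activity for its own job and too little for a's.

Equal rescue at matched protein levels would favor regulatory divergence, which I'd follow with in situs and double mutants. If b stays weaker untagged, swap domains to map the difference, and test the unduplicated gar ortholog to infer which copy changed.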